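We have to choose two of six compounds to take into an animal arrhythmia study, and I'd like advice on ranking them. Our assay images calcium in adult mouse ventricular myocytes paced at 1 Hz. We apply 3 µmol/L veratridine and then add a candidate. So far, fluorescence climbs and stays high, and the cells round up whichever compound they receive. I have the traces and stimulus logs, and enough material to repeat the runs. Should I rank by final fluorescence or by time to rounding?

Neither ranking would be reliable, because these cells are irreversibly overloaded and even a good compound could fail to rescue them. Repeat the assay with far less veratridine. In a beating cell, a small persistent sodium influx can accumulate and drive calcium loading through sodium/calcium exchange. Doses based on channel potency can therefore overshoot a hundredfold or more.

1. Begin near 20 nmol/L and count peaks that fall outside the logged stimuli. This figure has only narrow support, so verify it on your rig.
2. Reduce it if cells head toward rounding, and increase it in small steps if they remain regular. Settle where extra peaks persist and cells last the whole run.
3. Take each cell through baseline, veratridine, veratridine with candidate, and veratridine again. Allow more than two minutes per treatment and score the final 50 seconds.
4. Rank by 1 − (mean count with candidate)/(mean count with veratridine only), using 10 µmol/L ranolazine as a positive control.

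Favor compounds whose effect reverses on removal and that spare normal transients when given alone. Claiming selective late current block will require separate current measurements.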